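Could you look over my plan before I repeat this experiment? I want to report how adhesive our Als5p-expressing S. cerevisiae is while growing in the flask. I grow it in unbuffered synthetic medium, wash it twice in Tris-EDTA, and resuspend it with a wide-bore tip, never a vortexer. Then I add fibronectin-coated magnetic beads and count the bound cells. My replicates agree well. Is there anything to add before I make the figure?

Your counts arise from the adhesion cells had in the flask plus whatever they gained on the way to the beads. Force is thought to cluster Als5p into strongly binding patches, and one spin with gentle resuspension can nearly double initial binding. Replicates share that bias, so their agreement cannot reveal it.

The essential change is to drop the washes. Regrow the cells in synthetic medium with 50 mM MES at pH 5.5, and assay them in that medium. Measure density on an aliquot you discard. Swirl, slowly pipette 1 mL per tube, add one bead per ten cells, and shake at 170 rpm for eight minutes, since prolonged shaking also activates cells. Count as before.

Run never-centrifuged cells beside cells spun and resuspended in the same medium, in triplicate from at least two cultures. Plot the never-centrifuged value as your baseline. Evidence for the size of the spin effect is narrow, but spun divided by unspun gives your own figure. If you need Tris-EDTA, first rehearse the transfer with culture medium, and accept it only if binding matches the unspun cells.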